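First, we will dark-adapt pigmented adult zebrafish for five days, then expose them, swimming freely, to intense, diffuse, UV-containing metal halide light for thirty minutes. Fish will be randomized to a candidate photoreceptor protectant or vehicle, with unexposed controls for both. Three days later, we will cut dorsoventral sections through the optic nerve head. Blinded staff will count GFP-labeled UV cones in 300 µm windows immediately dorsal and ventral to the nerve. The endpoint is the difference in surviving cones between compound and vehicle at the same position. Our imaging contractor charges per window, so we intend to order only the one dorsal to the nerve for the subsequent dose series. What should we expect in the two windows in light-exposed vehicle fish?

Two windows on either side of the optic nerve sound equivalent, but do they receive the same injury? In zebrafish, the nerve head lies ventral to the center of the retina. Intense light in freely swimming fish mainly damages a central to dorsal region, while ventral retina is comparatively resistant. Moving dorsally from the nerve therefore takes me into the vulnerable region, and moving ventrally takes me out of it.

Would diffuse light and free swimming even this out? Turning averages exposure around the compass, but the fish stays upright, so differences along the dorsoventral axis remain. The ventral window could therefore retain most of its cones, leaving a protectant little to rescue. A missing drug effect there would not contradict protection dorsally, and dropping that window sacrifices little.

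Could pigmentation prevent the dorsal lesion too? Melanin shields photoreceptors, but dark adaptation withdraws it from around the outer segments, and its return takes many minutes. The sudden exposure thus reaches a sensitized retina, and it includes wavelengths that UV cones absorb strongly. I see little risk of an inadequate injury.

Is day three misleading, either because dead cones linger or because new ones replace them? By then, lethally injured cones have largely fragmented or been cleared, while progenitors from Müller glia are still proliferating and have yet to supply appreciable numbers of differentiated cones. Intact GFP-labeled cones should therefore be survivors. The unexposed groups account for effects of the compound on labeling, and comparing identical positions cancels natural differences in cone density.

In light-exposed vehicle fish, I expect substantial, possibly near-complete, UV cone loss in the dorsal window, with ventral counts much closer to those of unexposed controls. I am fairly confident of that asymmetry, though less certain of the exact percentages. The dorsal window is the informative one, so order it alone for the dose series as intended.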